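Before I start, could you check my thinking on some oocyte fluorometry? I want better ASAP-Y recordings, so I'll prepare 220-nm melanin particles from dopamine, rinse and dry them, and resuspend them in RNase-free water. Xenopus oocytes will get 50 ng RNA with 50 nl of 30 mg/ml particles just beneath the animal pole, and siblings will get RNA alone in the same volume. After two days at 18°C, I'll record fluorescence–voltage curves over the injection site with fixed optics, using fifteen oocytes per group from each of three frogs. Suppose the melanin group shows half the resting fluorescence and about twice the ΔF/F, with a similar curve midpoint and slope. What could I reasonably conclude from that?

Your resting fluorescence is the membrane indicator plus a voltage-insensitive background from yolk and any internal indicator, while ΔF comes only from the membrane. Half the resting signal multiplied by twice the ΔF/F means that absolute ΔF is about unchanged. That fits melanin beneath the membrane absorbing light going to and from the interior.

Could the particles instead be binding RNA or hindering translation? Less indicator would shrink ΔF and, against a fixed background, lower ΔF/F. More indicator would raise resting fluorescence. Neither gives your pattern, and the preserved ΔF suggests that about as much working sensor reaches the surface in both groups. The similar midpoint and slope also indicate that its voltage dependence is intact.

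Provided the pattern holds across the three frogs, you can reasonably conclude that melanin cuts background fluorescence over the injection site and roughly doubles the fractional signal without appreciably altering ASAP-Y's steady-state voltage sensing. If shot noise dominates, that means roughly a 1.4-fold gain in signal-to-noise ratio.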